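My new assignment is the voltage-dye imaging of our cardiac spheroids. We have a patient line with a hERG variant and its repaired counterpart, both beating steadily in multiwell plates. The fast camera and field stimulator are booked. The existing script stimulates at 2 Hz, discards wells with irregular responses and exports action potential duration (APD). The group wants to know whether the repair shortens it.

What would that script miss? It never sees a natural beat. If the variant channel closes faster, patient cells may drift more positive late in diastole and fire with a different mix of channels available. Stimulating early probably cuts off that drift, making the lines look alike.

I will therefore film a minute or two before switching on the stimulator. Unpaced and paced APD90 will both be planned endpoints, each tested at 0.025 and averaged over at least ten consecutive stable beats. If the longer-APD line also beats more slowly, I will compare spheroids whose cycle lengths overlap.

The discard rule worries me too, because long-APD spheroids tend to fail first at fast rates. I will use 1 Hz, or the slowest rate controlling both lines, try lower where possible, and count the wells that follow.

My dye gives no absolute voltage, so take-off potential and upstroke velocity need electrode recordings from a subset. This explanation has thin support. Seeing a take-off gap close under pacing would strengthen it for our cells.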